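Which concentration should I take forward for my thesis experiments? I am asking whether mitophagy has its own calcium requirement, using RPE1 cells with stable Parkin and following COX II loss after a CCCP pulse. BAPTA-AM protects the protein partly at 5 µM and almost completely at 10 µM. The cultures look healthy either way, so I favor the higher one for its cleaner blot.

Take 5 µM forward, provided it passes an autophagic flux check. The cleaner protection at 10 µM may come from disabling autophagy generally, whereas half that dose can spare it in this line.

Run both doses beside vehicle, with and without CCCP. For every condition, harvest one well after two hours in 200 nM bafilomycin A1 and another without it. Subtract the second well's loading-corrected LC3-II from the first's. Keep a dose only if that increase stays comparable to vehicle across repeats, however attractive its COX II blot looks.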